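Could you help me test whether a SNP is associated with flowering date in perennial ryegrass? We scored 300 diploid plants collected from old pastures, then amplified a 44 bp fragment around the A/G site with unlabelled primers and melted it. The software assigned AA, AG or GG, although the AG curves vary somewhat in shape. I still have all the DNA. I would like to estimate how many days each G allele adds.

Each AG curve comes from two chromosomes being copied and their strands pairing again, with mixed pairs melting early. If one chromosome mismatches a primer, even at the 5' tip, it can fall behind. A 90:10 product theoretically contains only 18% mixed pairs instead of 50%, and may be read as the favoured homozygote. Regressing on those calls could distort your estimate.

Start with the variable AG curves. Overlay normalised and derivative plots, rerun distinct subgroups, and mark persistent oddities as unresolved. Next, sequence a roughly 500 bp fragment spanning both primer sites from an odd AG, a standard AG and a homozygote. Inspect each site's full length. How often 5' variants matter is poorly established, so compare the sequenced genotypes with your calls.

If a site is polymorphic, abandon this primer pair. Since the SNP is essential, retype all the plants by sequencing or with relocated primers validated on about 24 diverse plants. Whichever assay you keep, confirm every curve class by replication and sequencing, including AA and GG. Then regress flowering date on G count, accounting for population structure.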